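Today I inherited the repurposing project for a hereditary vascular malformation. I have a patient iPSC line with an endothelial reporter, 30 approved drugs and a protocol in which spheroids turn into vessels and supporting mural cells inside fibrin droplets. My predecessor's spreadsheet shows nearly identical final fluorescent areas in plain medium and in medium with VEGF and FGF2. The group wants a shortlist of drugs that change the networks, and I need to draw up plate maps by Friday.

My first thought is to use plain medium and save money. But the spreadsheet only tells me that untreated cultures end up with equal amounts of endothelium. Supplemented spheroids tend to send sprouts outward, while unsupplemented ones assemble vessels inside, probably using their own factors. A drug could wipe out one kind of growth and leave the other standing. An intermediate dose would not assure me of seeing both, so every drug gets both media.

I'll start with a pilot, because this behaviour is documented for only a handful of compounds in one line, and mine carries a disease mutation. I need networks in both media and more early sprouts with supplements. Should plain medium fail in my hands, I'll substitute the lowest supplementation that works. I'll also try 20 µM DAPT, which should abolish vessels only with supplements, and uninterrupted CHIR99021, which should block them in both.

My plain medium will be serum-free Advanced DMEM/F12 with GlutaMAX, ascorbic acid at 60 µg/mL and aprotinin at 5 µg/mL to protect the fibrin. Each 25 µL droplet gets about 10–30 small spheroids. I'll induce with 6 µM CHIR99021 and remove it on day 2.

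Each plate map then needs paired wells for each drug, one plain and one with VEGF at 50 ng/mL plus FGF2 at 20 ng/mL, alongside two sets of vehicle wells. Treatment runs until day 12, with changes every third day.

I'll photograph sprouts around day 6 and networks on days 12–14. I want area, branch number and mean length, with diameter estimated as area divided by the product of the other two. Fluorescence could fool me, so sheets, rounded cells and absent endothelium get their own columns.

Effects and cutoffs will come from each medium's own vehicles, and passing either cutoff earns a place on the shortlist. I'll claim medium dependence only if the drug-by-medium interaction holds across independent differentiations.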